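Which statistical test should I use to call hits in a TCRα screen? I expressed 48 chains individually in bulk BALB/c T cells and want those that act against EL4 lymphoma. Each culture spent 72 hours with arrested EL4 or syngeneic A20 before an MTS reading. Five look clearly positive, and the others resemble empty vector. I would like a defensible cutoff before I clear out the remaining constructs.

Use ANOVA with Tukey's correction, but keep those constructs. No cutoff will recover a chain that makes T cells kill EL4 without proliferating against it, and that may describe roughly half of your useful chains.

Add a parallel plate of C57BL/6 splenocytes. They share EL4's H-2b haplotype and include professional antigen-presenting cells, which may explain why they reveal additional hits. Treat them, and BALB/c control splenocytes, with 25 µg/mL mitomycin C for 45 minutes at 37°C. Wash three times, then culture 300,000 with 100,000 responders in round-bottom triplicates for 72 hours. Repeat independently.

Analyze the spleen and tumor plates separately, comparing each allogeneic response with that chain's backgrounds and with untransduced and empty-vector cells. Take forward anything positive on either plate, since demanding both also throws away killers.

Make the final call by incubating candidates with untreated fluorescent EL4 at 2:1 for 24 hours. Divide propidium iodide-positive targets by all fluorescent targets, and require significantly more death than control T cells cause, with A20 spared. Evidence for the size of the loss is limited, so count your own spleen-only killers.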